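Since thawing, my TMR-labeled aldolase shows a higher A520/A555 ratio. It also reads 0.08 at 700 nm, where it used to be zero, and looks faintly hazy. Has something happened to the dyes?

The dyes are probably fine, but some protein has aggregated on thawing. TMR doesn't absorb at 700 nm, so that reading and the haze are scattering, which rises toward shorter wavelengths and inflates A520/A555. Dyes may also stack inside the aggregates.

Spin at about 16,000 g or more for 10 minutes at 4 °C and rescan the supernatant. If the baseline and ratio recover, remeasure the concentration, check activity and use it. A pink pellet confirms aggregation. If the ratio stays high, remove soluble aggregates by gel filtration or try another aliquot. Simply subtracting 0.08 would undercorrect the scatter.

For the next batch, add 10% glycerol and flash-freeze single-use aliquots, and label more lightly if it recurs.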